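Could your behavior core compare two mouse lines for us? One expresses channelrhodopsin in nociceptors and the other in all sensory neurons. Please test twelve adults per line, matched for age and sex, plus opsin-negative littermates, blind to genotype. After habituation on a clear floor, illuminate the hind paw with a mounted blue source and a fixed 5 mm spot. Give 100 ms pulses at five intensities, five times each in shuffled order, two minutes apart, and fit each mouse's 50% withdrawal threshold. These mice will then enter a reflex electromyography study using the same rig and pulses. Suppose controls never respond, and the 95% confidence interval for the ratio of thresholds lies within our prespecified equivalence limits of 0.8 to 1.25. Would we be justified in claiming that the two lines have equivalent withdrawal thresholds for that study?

A failure to detect a difference would say little with twelve mice per line, but the supposed result is stronger than that. The whole 95% confidence interval lies within limits chosen in advance, and noisy data would have tended to widen it beyond them. Because each mouse contributes one threshold, the repeated pulses do not inflate the sample size.

Blue light could provoke movement by warming the skin or by being seen. The opsin-negative littermates receive the same light and never respond, which makes either explanation very unlikely. Sensitization or habituation could shift responses during a session, but brief pulses two minutes apart limit both, and shuffling keeps any drift from tracking intensity. The mounted source, fixed spot, matching and blinding leave little room for one line to be stimulated or scored differently. Thresholds could also look alike if every mouse responded at every intensity, but such data would not yield the fitted 50% points on which this result rests.

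The more substantial issue is that the lines recruit different neurons. Activating touch fibres alongside nociceptors can alter spinal processing, and opsin expression may differ between lines. Equal thresholds could therefore arise from different afferent activity, and they would not establish equal pain or a shared circuit. Does the proposed claim depend on either? It concerns only how much light produces withdrawal half the time, and that has been measured directly. Reflex latency and muscle response size may still differ, which the electromyography remains free to reveal.

Equivalence might also fail under another pulse length or spot size, since these change which fibres are recruited. Here, however, the same animals go forward to the same rig and pulses, so the claim is being used under the conditions that produced it.

The claim would be justified, with the confidence the interval conveys. The comparison should proceed as designed, and the lines can be reported as having equivalent withdrawal thresholds, within a ratio of 0.8 to 1.25, for this stimulus.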